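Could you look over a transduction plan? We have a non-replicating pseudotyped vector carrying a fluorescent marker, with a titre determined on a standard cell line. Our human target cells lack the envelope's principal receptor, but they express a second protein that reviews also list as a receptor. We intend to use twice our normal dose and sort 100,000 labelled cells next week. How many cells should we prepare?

Doubling the dose is the natural first move, but it may fall short by orders of magnitude. A standard titre mostly reflects the best receptor on the titring cells. BaEV envelope, for instance, has two listed receptors, yet human ASCT1 alone gives roughly a thousandth of the effective titre that ASCT2 does, despite supporting strong fusion. Other receptor pairs may behave differently, so yours needs measuring.

If you only want the marker, use an envelope that does not need the missing receptor, such as VSV-G. Otherwise, proceed as follows.

1. Test several doses on your actual targets, alongside the titring line and, ideally, cells lacking both receptors. Treat them identically and count about 100 positives per target sample.
2. Subtract background to obtain the positive fraction f, and calculate relative efficiency as r = −ln(1 − f)/MOI.
3. Choose a dose within the tested range using f = 1 − exp(−r × MOI).
4. Prepare 100,000/(f × recovery) cells for sorting.

If f were 0.1% and recovery 50%, you would need 200 million cells, and changing the label would probably be easier.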